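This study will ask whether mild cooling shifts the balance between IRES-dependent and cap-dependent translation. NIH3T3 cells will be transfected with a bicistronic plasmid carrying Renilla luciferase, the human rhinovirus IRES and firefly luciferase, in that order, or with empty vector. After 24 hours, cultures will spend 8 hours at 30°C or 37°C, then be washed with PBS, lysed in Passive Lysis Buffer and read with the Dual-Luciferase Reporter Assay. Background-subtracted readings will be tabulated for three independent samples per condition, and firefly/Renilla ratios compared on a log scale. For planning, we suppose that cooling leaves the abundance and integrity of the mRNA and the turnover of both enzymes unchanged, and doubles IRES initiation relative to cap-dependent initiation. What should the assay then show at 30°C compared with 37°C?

The firefly/Renilla ratio should be higher at 30°C, approaching twice the 37°C value, or a shift of up to 1 on a log2 scale.

Renilla reports cap-dependent translation of the first cistron, and firefly reports IRES-dependent translation of the second. Both come from one transcript, so differences in transfection efficiency, cell number and lysate recovery largely cancel. With the mRNA and enzyme turnover unchanged, doubling relative IRES initiation doubles the ratio in which the enzymes are made. The measured ratio follows as enzyme made before cooling is replaced. If both half-lives are around three to four hours, a rough expectation at eight hours is a 1.6- to 1.8-fold rise, with longer half-lives giving less.

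Cooling will probably lower the Renilla signal, which raises the question of whether a shrinking denominator could mislead us. It would do so if Renilla fell for a reason unrelated to translation, such as faster degradation of the enzyme or loss of its part of the mRNA. Our planning assumptions exclude both, and all lysates will be assayed at the same temperature. A general slowing of protein synthesis affects both cistrons, while a selective fall in cap-dependent initiation is part of the very balance we want to measure. If cap-dependent initiation halves and IRES initiation holds steady, that balance has truly shifted twofold.

We will therefore subtract the empty-vector background, calculate the log2 ratio for each sample, and report the difference between temperatures with its confidence interval. The tabulated firefly and Renilla readings will show how each contributed. A rise approaching twofold will be read as cooling shifting translation in favour of the IRES relative to the cap.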